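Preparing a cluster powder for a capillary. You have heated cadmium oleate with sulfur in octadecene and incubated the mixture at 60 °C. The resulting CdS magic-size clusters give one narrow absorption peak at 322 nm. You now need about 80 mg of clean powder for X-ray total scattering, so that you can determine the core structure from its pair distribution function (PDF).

Remake the batch with phenylacetic acid replacing oleic acid in the cadmium precursor. Purification can turn some oleate-capped clusters into ordinary quantum dots, however clean the starting spectrum, and these make the PDF suggest a larger, more ordered core.

Adjust the heating for the new precursor, stop before dots nucleate, and incubate until absorption levels off. Rehearse the workup on an aliquot, including a version with an aprotic antisolvent, because alcohols can favor the 311 nm isomer. Take spectra before washing, after each wash and after drying. Accept a stationary peak about 10 nm wide with nothing new at longer wavelengths.

Control temperature through drying, storage and measurement. Even dry powder can switch from 322 to 311 nm at 15 °C and back at 50 °C, so refrigeration may cost you your isomer. Vacuum-dry quickly, measure promptly and repeat the spectrum afterward. Suspect dots if sharp PDF correlations persist beyond 10–20 Å.

Support for phenylacetate is qualitative and laboratories report mixed results, so apply these checks to every batch.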